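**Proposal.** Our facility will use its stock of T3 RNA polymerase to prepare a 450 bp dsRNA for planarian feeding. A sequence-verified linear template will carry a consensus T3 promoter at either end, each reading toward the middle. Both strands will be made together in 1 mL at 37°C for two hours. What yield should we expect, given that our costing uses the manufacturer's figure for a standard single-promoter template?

**Review.** Most readers will ask whether T3 polymerase can use the promoters, but verified consensus T3 sites settle that.

More important is that a figure for one-way travel is being applied to a two-way route. Enzymes that move along a template toward each other can stall or dislodge one another, so output measured without opposition may be a poor guide.

Here every polymerase risks meeting another coming from the far end. With the related T7 enzyme, inward-facing promoters give three- to sevenfold less dsRNA than outward-facing promoters with separate target copies, probably for this reason. I suspect that T3 will also fall short, although the size of any loss is unknown. The costing may thus be optimistic, and a healthy enzyme stock might take the blame.

Before committing, build a second template with two back-to-back T3 promoters, about 225 bp apart, each reading its own copy of the target. The copies must be direct repeats. Compare the layouts as run-off templates at 250 fmol per 20 µL, measuring full-length duplex after nuclease treatment and purification. If the penalty carries over, the new template should clearly win.

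With T7, adding three terminators at each outer end and trimming with RNase T1 also lowers apparent multimers. Check that version on a native gel for T3, and base the costing on the best pilot.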